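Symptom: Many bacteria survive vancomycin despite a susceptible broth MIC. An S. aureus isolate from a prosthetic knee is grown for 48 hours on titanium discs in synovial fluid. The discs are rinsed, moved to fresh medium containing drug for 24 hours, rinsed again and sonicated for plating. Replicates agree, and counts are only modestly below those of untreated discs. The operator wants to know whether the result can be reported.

Likely cause: This is the ordinary tolerance of an attached biofilm.

What to rule out: Dosing time needs particular attention when the target is bacteria floating in shaken synovial fluid. There, 10^5 CFU/ml of S. aureus gives 5–30 µm aggregates after some 6 hours and visible clumps after some 9, and the two may respond differently. Labs do not all see the same timing, so anyone running that assay should pilot it and test both sizes. In this case, the cells are grown on titanium, and rinsing removes the floating population before treatment. The schedule for suspended aggregates does not apply.

Action: Keep the 48-hour growth period and make the usual checks. Confirm that sterile controls are clear, that the drug stock gives the expected MIC with a reference strain, and that recovery from untreated discs is consistent. Calculate the log reduction as log10 CFU per untreated disc minus log10 CFU per treated disc. If the controls pass, report the result as vancomycin activity against a 48-hour biofilm on titanium.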